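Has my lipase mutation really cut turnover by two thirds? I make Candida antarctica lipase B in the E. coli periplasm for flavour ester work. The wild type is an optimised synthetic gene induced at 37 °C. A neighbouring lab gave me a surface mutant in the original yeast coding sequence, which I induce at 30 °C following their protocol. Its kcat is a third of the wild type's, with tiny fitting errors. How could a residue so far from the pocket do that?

Put the mutation into your own synthetic gene, then express both proteins at one temperature and purify them identically. Codon choice and induction temperature can change a hard-to-fold enzyme's apparent kcat severalfold, probably through folding quality, and even active-site affinity purification need not remove the difference. Tiny fitting errors cannot reveal this. The evidence is narrow, so check your lipase by comparing independent, matched preparations, ideally using kcat = Vmax/[titrated sites]. Look for a structural explanation only if the gap exceeds the variation between batches.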